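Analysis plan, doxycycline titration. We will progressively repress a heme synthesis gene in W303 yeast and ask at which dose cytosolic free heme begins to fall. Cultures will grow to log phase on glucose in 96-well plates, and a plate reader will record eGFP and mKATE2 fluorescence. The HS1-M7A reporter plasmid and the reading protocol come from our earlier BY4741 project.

Use high-affinity HS1 as the primary reporter. M7A's familiar 20-50% occupancy reflects the defective HAP1 allele of S288C derivatives such as BY4741. W303 has functional Hap1 and much less free heme without being deficient, so M7A is usually almost empty and could miss the decline. HS1, about 70% occupied, has room to fall.

Calibrate in W303 with heme-depleted cells and permeabilized, hemin-saturated cells. Report occupancy as (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2. Because this choice is inferred from limited baseline data, first check both sensors' available range against replicate noise in untreated wells.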